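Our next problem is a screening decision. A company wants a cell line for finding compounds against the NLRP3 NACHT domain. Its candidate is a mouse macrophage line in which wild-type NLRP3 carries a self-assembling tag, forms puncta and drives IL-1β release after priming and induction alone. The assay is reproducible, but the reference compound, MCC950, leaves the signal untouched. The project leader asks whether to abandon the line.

Keep it for now. Tag-driven clustering can defeat MCC950, even given before expression, probably by loosening the closed state it stabilizes. The NACHT domain may still be essential and druggable. Titrate CY-09 and RRx-001, using a trimerized pyrin domain to exclude doses that act elsewhere, and test a Walker A mutant that cannot bind ATP. If the compounds work and the mutant is inactive, screen with one as your reference. Expect to miss some MCC950-like hits, though, and confirm candidates in conventionally activated cells, because this behavior is known only from engineered mouse fusions.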